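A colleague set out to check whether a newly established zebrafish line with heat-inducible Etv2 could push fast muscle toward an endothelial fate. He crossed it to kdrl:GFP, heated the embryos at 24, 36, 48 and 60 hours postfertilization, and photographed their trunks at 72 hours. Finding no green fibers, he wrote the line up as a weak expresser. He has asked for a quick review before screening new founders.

Keep the line for now, because a good line would be expected to give the same photographs. One induction at 24 hours normally produces conspicuous ectopic kdrl:GFP, and four at this spacing essentially eliminate it. Etv2 does its natural job in a short burst. Driving it repeatedly can extinguish even a direct target's reporter, so these blank trunks cannot show that expression was weak.

The decisive repeat is to divide a clutch among one, two and four shocks, each lasting 30 minutes at 38.5°C. Start every group at 24 hours, keep the 12-hour spacing, and photograph them all at 72. Put siblings without the inducible transgene through each heating schedule. Green fibers after one or two shocks, but not four, would clear the line and implicate the schedule.

Meanwhile, reopen the existing images. Faint intersomitic vessels would suggest toxicity or loss of endothelial identity. In the repeat, score those vessels and cardiac edema in every group. Healthy heated siblings would rule out heat alone.

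If a single shock also fails, try ages across 22 to 30 hours, when fast muscle is responsive. Measure expression directly too. Protein should peak at around three hours and fade by about eight, as GFP emerges, while the transcript lingers longer.

Where fluorescence comes and goes, track individual fibers, stain for apoptosis, and image after further recovery. Fading may mean death or reversion, and does not justify another dose. Before claiming conversion, show a muscle lineage label in perfused vessels. Expect only a few percent of fibers to get that far, with survival and maturation depending on VEGF signaling.

Support for this explanation is qualitative and comes from body-wide overexpression at one spacing, so a weaker line might behave differently. Nor should he carry a single-pulse rule into human cell culture, where days of continuous ETV2 can work and should be tested with and without withdrawal.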